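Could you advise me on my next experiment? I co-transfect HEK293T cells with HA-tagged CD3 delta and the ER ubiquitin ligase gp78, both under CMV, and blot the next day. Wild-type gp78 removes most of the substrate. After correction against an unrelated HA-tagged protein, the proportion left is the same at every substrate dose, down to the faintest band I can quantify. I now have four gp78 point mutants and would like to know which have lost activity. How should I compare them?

Keep your plasmids and run a straightforward comparison. A CMV-driven substrate causes trouble when it is so plentiful that it looks stable despite the ligase, probably because the cell's own disposal factors are saturated. That would call for a weaker promoter. But your substrate is largely removed, and making less of it does not change the proportion left. You are already in the range you need.

1. Fix the substrate at a low, comfortably measurable dose from your series.
2. Transfect empty vector, wild type and each mutant at a few ligase doses, keeping total DNA equal. Include low doses, since excess ligase can conceal a partial defect.
3. Run your HA-tagged control, in the same vector, under the same conditions.
4. Divide the substrate signal with ligase by the signal without, then divide by the corresponding control ratio. Higher values mean less activity.
5. Blot for gp78, so that poor expression is not mistaken for poor function.

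Repeat with independent transfections, and confirm any differences with a chase.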